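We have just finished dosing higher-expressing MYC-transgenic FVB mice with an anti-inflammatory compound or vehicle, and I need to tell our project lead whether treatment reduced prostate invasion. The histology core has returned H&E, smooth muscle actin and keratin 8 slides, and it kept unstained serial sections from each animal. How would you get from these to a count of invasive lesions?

Your slides capture a sequence in which prostatic intraepithelial neoplasia (PIN) becomes cribriform, loses its muscle, and then buds into stroma. Basal cells outlast the muscle, so actin loss alone overstates invasion. Keratin 8 cannot help, because it marks both PIN and carcinoma.

Have the spare sections stained for p63, using benign glands as controls. Wherever actin fades, look for flat basal cells and sort the lesion:

- PIN keeps polarity, open lumens and most basal cells.
- Cribriform PIN loses polarity and bridges lumens, but keeps some basal cells and stays out of stroma.
- Apparent microinvasion sends small buds through muscle gaps. Log whether p63 persists.
- Unequivocal carcinoma infiltrates stroma or fat and lacks p63 completely on two levels.

Give your lead separate totals for the final two. Include buds with modest nucleoli, since atypia dips at microinvasion. Expect them earlier than the twelve months typical of the slower line.

These definitions rest on description alone. Gauge overcalling by reading pilot slides with and without p63, then lock the rules before comparing treatments.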